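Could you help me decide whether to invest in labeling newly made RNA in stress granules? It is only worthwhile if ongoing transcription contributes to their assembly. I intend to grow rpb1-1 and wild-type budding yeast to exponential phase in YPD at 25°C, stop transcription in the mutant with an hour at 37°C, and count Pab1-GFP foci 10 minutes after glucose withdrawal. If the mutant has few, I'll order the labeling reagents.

Hold the order, because you can expect few foci even if transcription is irrelevant. Under your growth conditions, an hour at 37°C inhibits these granules in wild type too.

First give wild type 0, 10 or 60 minutes at 37°C, and count foci after 10 and 30 minutes without glucose, alongside fed samples. Judge everything against unheated cells starved for 10 minutes, since granules normally begin dispersing by 30. Longer starvation may or may not restore the response. If induction remains low after the hour, switch to 10 minutes in medium prewarmed to 37°C. Include identically shifted wild type and unshifted rpb1-1, and measure transcriptional shutoff separately, for example by assaying nascent RNA.

Is the brief shift certain to work? No. It is enough to reduce granules in esa1-L254P cells, but other alleles may need longer, so normal granules in rpb1-1 would mean little without proof of shutoff.

Order the reagents if both controls form granules while the shifted mutant loses both transcription and foci.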